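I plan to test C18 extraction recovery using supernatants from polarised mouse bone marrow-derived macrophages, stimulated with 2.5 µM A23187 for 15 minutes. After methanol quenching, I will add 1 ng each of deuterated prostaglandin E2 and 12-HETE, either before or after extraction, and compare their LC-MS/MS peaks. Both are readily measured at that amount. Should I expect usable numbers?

You might fear interference from the cells' own lipids, but the deuterated compounds are distinguished by mass.

The plan does resemble those in which a standard provocation is applied to a target that may need more, so that a modest response vanishes into background. Brief ionophore can do that in these macrophages, where 1% *Staphylococcus aureus*-conditioned medium for 3 hours can generate substantially more mediators. The evidence is mixed, and anyone measuring cellular output should test it locally.

For that to matter, the signal must depend on a cellular response. Yours comes from a pipette, after synthesis has stopped, so there is no activation threshold to cross. Expect measurable peaks whatever the cells make, unless the extraction itself loses them. Keep the ionophore treatment, and calculate percentage recovery as 100 times the peak area from the earlier spike divided by that from the later one.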